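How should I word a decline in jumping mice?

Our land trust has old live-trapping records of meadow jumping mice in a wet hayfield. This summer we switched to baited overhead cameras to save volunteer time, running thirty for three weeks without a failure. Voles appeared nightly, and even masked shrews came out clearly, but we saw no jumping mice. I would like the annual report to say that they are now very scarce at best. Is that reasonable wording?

You cannot support it yet, because changing methods could explain the whole result. A clear shrew photograph shows that the camera senses small bodies, but says nothing about whether jumping mice walk under it. The Julia Creek dunnart is a useful warning. Baited overhead white-flash cameras record its neighbours readily, yet find it at around a tenth of the nightly rate of box traps. Researchers' results are mixed, and cameras often win for other species, so you need to check yours.

Start by finding detection data for your arrangement in meadows that currently hold jumping mice. Failing that, alternate cameras and live traps in such meadows, with the camera bait removed on trapping nights. Everything else depends on this.

For each method, work out p, the number of independent jumping mouse detections per working trap-night. Count a new camera event only after a ten-minute gap.

Your chance of getting at least one record was P = 1 − (1 − p)^630. Purely for illustration, p = 0.001 gives 47%, which makes an empty survey about as surprising as a coin landing tails. The effort required for probability C is ln(1 − C)/ln(1 − p), or about 3,000 camera-nights for 95% at that rate.

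Run the numbers again using the lower and upper Poisson confidence limits on the count, and once more counting any doubtful images. Treat the answers as generous if the same individuals kept returning, or if your field's population could be patchier or thinner. Sampling several areas on several occasions helps.

Before choosing next year's method, see whether voles are filling traps or constantly setting off cameras, since crowding can change which performs better.

Then print P alongside the result. If it is low, write, "The survey was inconclusive about presence and abundance," and recommend the method that did better in occupied meadows.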